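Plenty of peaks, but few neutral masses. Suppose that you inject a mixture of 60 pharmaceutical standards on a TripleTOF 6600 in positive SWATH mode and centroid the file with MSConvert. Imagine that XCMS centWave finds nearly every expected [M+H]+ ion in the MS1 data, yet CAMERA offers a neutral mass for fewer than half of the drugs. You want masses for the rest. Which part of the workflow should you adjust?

Electrospray usually turns one compound into several co-eluting ions, including the protonated molecule, adducts and fragments. CAMERA works out the neutral mass from their spacing. Before that, however, centWave's default prefilter deletes every trace without three scans above an intensity of 100. In mixtures like yours, most protonated ions pass, but about 70% of the accompanying ions are lost, including nearly all sodium adducts. They may simply be too faint, though that is unconfirmed.

Fix peak picking first, since changing only peak width or mass tolerance won't restore them. Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)` and expect around 2.5 times as many features. Then loosen the `groupCorr` correlation cutoff so that more partners stay in one group.

Score the rerun on correct masses and on adducts and fragments retained from the raw spectra, including those of weak and early drugs. Roughly a fifth of standards will still be missed or misassigned, so keep unpaired ions as provisional [M+H]+ candidates.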